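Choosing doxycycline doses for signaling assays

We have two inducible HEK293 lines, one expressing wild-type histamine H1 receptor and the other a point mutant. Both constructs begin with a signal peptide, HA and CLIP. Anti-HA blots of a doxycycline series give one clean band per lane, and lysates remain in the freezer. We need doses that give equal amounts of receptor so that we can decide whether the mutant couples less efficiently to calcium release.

Measure expression again before choosing doses. Anti-HA can overlook the mature, N-glycosylated form of such constructs even after denaturation. That form may predominate, so an apparent coupling defect could simply reflect less receptor.

1. Rerun the lysates with an anti-SNAP antiserum that recognizes CLIP, to detect both forms. Heat samples at 60–65 °C, since boiling aggregates receptors.
2. Include parental and uninduced cells to reveal background and leaky expression.
3. Include each line induced in the continuous presence of about 6 µM tunicamycin. This blocks N-glycosylation, so the mature band is the one replaced by a faster band.
4. Subtract background and choose doses that equalize (mature + immature) / loading signal, which counts both pools.
5. Compare mature / (mature + immature), because the mutation might impair processing.
6. Label intact cells with a cell-impermeant CLIP substrate before interpreting calcium responses, because equal totals need not mean equal surface levels.

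Evidence for this blind spot is limited to one construct and one antibody. Keep your HA measurements if both antibodies give matching patterns on identical lysates.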